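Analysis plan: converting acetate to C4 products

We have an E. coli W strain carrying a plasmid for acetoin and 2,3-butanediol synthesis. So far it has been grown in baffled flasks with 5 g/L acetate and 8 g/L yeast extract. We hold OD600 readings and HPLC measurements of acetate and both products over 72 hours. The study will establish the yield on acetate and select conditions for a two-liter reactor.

The medium will be replaced before any yield is estimated. With this much yeast extract, cultures can make nearly as much product without acetate as with it. Subtracting a control would expose that, but would leave almost no conversion to study.

1. **Medium.** We will use well-buffered mineral medium with trace metals, 5 g/L acetate and one initial dose of 0.88 g/L aspartate. Vitamins, in mg/L, will be thiamine 4.5, nicotinic acid 7.5, pantothenate 6.8, pyridoxine 1.75, riboflavin 0.53, biotin 0.075 and folate 0.05.

2. **Host.** We will compare our strain with a derivative lacking ldhA and adhE, the preferred host even under aeration.

3. **Cultures.** Triplicate flasks will receive washed cells at OD600 0.5 and grow at 30°C.

4. **Dose.** We will test 0, 0.44, 0.88 and 1.76 g/L aspartate, each with and without acetate, and keep the lowest dose that preserves net production.

5. **Endpoint.** Acetoin and butanediol will be summed as diols because their ratio shifts. Net yield equals (diols with acetate − diols without) / acetate consumed. Planning values are 0.25 g/L net diols and 0.05 g/g, against a ceiling near 0.37 g/g.

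6. **Checks.** Doubling aspartate should raise the background while leaving net production unchanged. Production should also continue after aspartate is exhausted.

7. **Reactor.** Precultures will be passaged twice in production medium and transferred during exponential growth. We will hold pH near 7 and pulse acetate alone back to 4 g/L. Vitamins will stay, since omitting them can cost far more in reactors than in flasks.

Support for this approach is limited to E. coli W derivatives and does not include isotope tracing. Aspartate's mechanism is unknown, and the zero dose will show whether our strains need it.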